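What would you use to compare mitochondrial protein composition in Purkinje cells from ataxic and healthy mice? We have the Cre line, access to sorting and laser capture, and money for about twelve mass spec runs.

I'd cross your Cre line to MitoTag mice and immunopurify the tagged mitochondria from fresh cerebellum. That captures dendritic mitochondria, which sorting shears away, with less contamination than laser capture. A Cre-dependent AAV carrying the tag saves breeding time.

Use the runs for five ataxic mice, five littermates and two tag-negative controls, with label-free DIA. Collect before substantial cell loss, match sexes, and normalise to total mitochondrial protein. First check by staining that the tag is confined to Purkinje cells, and by blot that both genotypes pull down well. Follow the tag through total lysate and the normally discarded fractions too, since swollen or damaged mitochondria may be lost during isolation, making the genotypes look more alike.

If you can't introduce a tag, or the diseased mitochondria prove too fragile, laser capture is the fallback. Run six against six and analyse the mitochondrial proteins within the total proteome, accepting shallower coverage of mostly cell bodies.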